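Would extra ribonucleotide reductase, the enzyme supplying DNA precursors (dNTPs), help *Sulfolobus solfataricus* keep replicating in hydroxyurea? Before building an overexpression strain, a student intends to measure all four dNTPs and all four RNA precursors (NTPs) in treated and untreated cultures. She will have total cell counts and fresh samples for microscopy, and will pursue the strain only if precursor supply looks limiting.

Let N be the cells harvested, f the intact fraction, d one dNTP's amount per intact cell, and r the summed NTPs per intact cell. Assume that damaged cells lose their nucleotides, which is likely but unproven here. The extract then contains

D = Nfd and R = Nfr.

The obvious measure, D/N, equals fd, so it confuses damage with depletion. Dividing by NTPs removes f:

D/R = d/r.

This ratio follows d only while r stays constant. Doubling r halves it without any shortage, and halving r doubles it without any buildup.

The distinction matters because hydroxyurea lowers viability and raw nucleotides in *S. solfataricus*, yet roughly doubles or triples D/R for dATP, dGTP and dTTP. Such responses are not uniform across labs, so she needs her own values.

She should use the mildest replication-slowing dose, measure f by dye exclusion, and check DNA content for cell cycle shifts. Next she calculates r = R/(Nf). If r matches between cultures, she compares D/R. Otherwise, she compares d = D/(Nf).

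A marked fall in any d justifies testing the enzyme directly before cloning. Without one, she should shelve the strain.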